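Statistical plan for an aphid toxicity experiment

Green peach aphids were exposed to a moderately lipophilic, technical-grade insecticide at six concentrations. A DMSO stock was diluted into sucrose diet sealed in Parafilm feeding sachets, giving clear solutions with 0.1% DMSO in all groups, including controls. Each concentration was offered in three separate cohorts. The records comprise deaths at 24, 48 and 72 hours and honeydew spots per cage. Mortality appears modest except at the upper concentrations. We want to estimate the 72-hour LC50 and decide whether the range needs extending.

The counts will be analyzed as a standard concentration–mortality experiment. Unexpectedly weak activity warrants a retest with 0.01% Tween-80 when an unformulated lipophilic compound is applied to the cuticle or left as a leaf residue, because solvent alone may deliver it poorly. These aphids drank the compound through a membrane. Dietary doses bypass the waxy outer surface, so the lack of surfactant gives no reason to discount the results, and the diet will remain as prepared.

1. We will tabulate the numbers exposed and dead by cohort, concentration and time. The 72-hour count will be the primary outcome, and earlier counts will describe the speed of action.
2. We will check each cohort's control. A cohort with control mortality of 10% or more will be repeated, since poor background survival obscures treatment effects.
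3. We will summarize honeydew production by concentration to confirm feeding. Any marked fall before deaths begin will be reported, because concentration offered does not directly measure the amount swallowed.
4. We will apply Abbott's correction, (T − C)/(1 − C), in which T is the fraction dead on treated diet and C is the fraction dead in that cohort's control.
5. We will fit a probit model to the counts against log concentration, allowing for background mortality and cohort differences. We will inspect residuals and widen the intervals if variation exceeds the binomial expectation.
6. If the responses bracket 50%, we will give the LC50 with its 95% confidence interval and the slope. Otherwise, we will report it as above the highest concentration and extend the series as far as solubility allows, holding DMSO constant.

The report will specify the diet, solvent level and exposure time. A high LC50 will be read as low dietary potency under these conditions, and no claim will be made about contact activity.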